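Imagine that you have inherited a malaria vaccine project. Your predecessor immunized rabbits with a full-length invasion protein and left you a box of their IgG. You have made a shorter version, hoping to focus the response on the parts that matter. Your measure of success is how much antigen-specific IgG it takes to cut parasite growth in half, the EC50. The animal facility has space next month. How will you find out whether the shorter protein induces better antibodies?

Two cohorts of rabbits given the very same vaccine can make antibodies that differ two- to threefold in potency, microgram for microgram of specific IgG. We have only a little evidence on this, and we don't know the cause, but a shift that large could invent your improvement or conceal it.

You may be tempted to put your predecessor's IgG on your plates and call that the control. It does handle changes in the assay. But those antibodies were made by other rabbits at another time, and thawing them changes nothing about that.

So next month, randomly divide one batch among short protein, full-length protein on its original regimen, and negative control. Immunize together, bleed at matching intervals, and assay together. Get an EC50 for each animal, and report the ratio of the concurrent groups' geometric means with its confidence interval.

And the box? Test it separately labeled, on those same plates. Disagreement with your predecessor's numbers suggests drift or damage. Agreement with those numbers, but disagreement with your fresh full-length group, suggests cohort or lot.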